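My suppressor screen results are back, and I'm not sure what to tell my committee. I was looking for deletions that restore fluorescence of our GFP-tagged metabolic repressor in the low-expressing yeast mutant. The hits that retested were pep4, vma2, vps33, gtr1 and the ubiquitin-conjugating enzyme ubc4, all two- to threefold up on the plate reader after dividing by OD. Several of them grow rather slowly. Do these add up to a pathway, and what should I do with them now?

They suggest a theme, but I wouldn't call it a pathway yet. Pep4, Vma2 and Vps33 are all needed for vacuolar proteolysis, and Gtr1 regulates TORC1 at the vacuole, while Ubc4 could serve either vacuolar or proteasomal turnover. My first concern is slow growth, which can raise a stable GFP twofold simply by diluting it less. Dividing by OD adds errors from cell size and the autofluorescence of sick cells. The more interesting explanations are that nutrient signaling changes the repressor's expression or stability, or that it really is degraded in the vacuole.

Start by putting each deletion into both the wild type and your mutant, and measure log-phase cells by flow cytometry, with size gating, a dead-cell stain and untagged controls. Include an unrelated GFP fusion and two or three unrelated slow growers, then plot fluorescence against doubling time. Hits that sit above the slow-growth trend and act preferentially in your mutant are worth keeping. Your original screen may already help, because if most sick strains stayed dim, growth alone is a poor explanation. Confirm the survivors by complementation and a western, since fluorescence cannot distinguish full-length protein from free GFP. Use medium buffered to about pH 5.5 throughout to keep vma2Δ happy.

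Next, separate synthesis from turnover with RT-qPCR and a promoter shutoff or cycloheximide chase. I would lead with pep4Δ, which usually grows nearly normally. A Pep4-dependent free GFP band and vacuolar fluorescence in pep4Δ would support direct delivery, and atg1Δ and vps4Δ would then help distinguish autophagy from ESCRT-dependent routes. If the rescued protein stays outside the vacuole, even strong stabilization may be indirect, perhaps through amino acid pools and TORC1. That link is unproven but would fit gtr1, so check whether rescue changes the repressor's gel mobility, with and without phosphatase treatment. If its phosphorylation changes or the mRNA recovers, pursue signaling through Gtr1. Check one of the repressor's target genes too, because protein rescued inside the vacuole won't repress anything.

You could tell your committee: "Five hits retested, and four connect to vacuolar function or nutrient signaling. I am now testing whether they are independent of growth rate, whether they affect synthesis or degradation, and whether the repressor actually enters the vacuole."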